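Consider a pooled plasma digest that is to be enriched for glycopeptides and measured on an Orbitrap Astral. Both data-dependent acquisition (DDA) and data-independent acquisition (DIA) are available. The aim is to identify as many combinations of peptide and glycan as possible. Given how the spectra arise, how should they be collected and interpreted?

A glycopeptide reaches a library search report only if DDA identifies it, the builder exports it, and DIA matches it. Each stage can only shrink the list. In FragPipe 22.0's default glyco-N-DIA workflow, the middle stage alone removes nearly half of the identifications.

DIA itself fragments everything within its range, so evidence for excluded glycopeptides is still recorded. It follows that we should search those spectra directly.

A direct search needs fairly simple spectra. Narrow windows admit fewer precursors together, so cover m/z 955–1655 in 3 Th windows at 30% normalized collision energy, in four replicates.

It also needs accurate precursor masses, which a window's center cannot supply but the MS1 scan can. Therefore set Byonic 5.5.2 to compute up to two precursors per scan from MS1, and search a plasma protein database at 10 ppm precursor and 20 ppm fragment tolerance.

Chance matches must then be controlled. Apply a 1% peptide false discovery rate per run and demand detection in two or more replicates. Because a correct peptide can carry a wrongly assigned glycan, inspect monoisotopic peaks and Y ions, the glycan fragments retaining the peptide, for key hits.

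Expect around double the default library's unique matches and quadruple those from DIA-Umpire followed by MSFragger. Database size and error control may contribute to that margin, and Byonic overlooks about 40% of library hits.

This advantage concerns identification, so quantification still calls for an audited library. List unique peptide-glycan pairs before and after export at equal confidence thresholds. Compare retention at similar scores for glycans inside and outside UniMod, since a UniMod restriction is a suspected but untested cause. Loss confined to unlisted glycans warrants trying a larger UniMod table or a different builder, then auditing again. Other substantial loss warrants inspecting export filters, while good retention in both groups warrants keeping the library. Report its quantities as covering a subset, and take your coverage from the direct search.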